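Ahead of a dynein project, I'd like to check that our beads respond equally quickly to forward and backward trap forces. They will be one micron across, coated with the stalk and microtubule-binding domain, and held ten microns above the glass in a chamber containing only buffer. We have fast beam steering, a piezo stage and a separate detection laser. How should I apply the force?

The standard method is to jump the trap, and in a directional comparison that gives me a moment's pause. Loading something suddenly can change the behavior you meant to measure. When this fragment is bound to a microtubule, jumps can produce faster forward release that slow pulling doesn't reveal, perhaps because the spike alters the attachment.

That requires a bond under load, though, and your chamber has no filaments. The bead is free, and its motion is set by trap stiffness and viscous drag.

Go ahead with a square wave. Displace the trap by about 50 nm, within its linear range, and let the bead settle fully between jumps. Average a few hundred traces for each direction, fit exponentials, and compare the time constants. Both should equal the drag coefficient divided by the stiffness.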